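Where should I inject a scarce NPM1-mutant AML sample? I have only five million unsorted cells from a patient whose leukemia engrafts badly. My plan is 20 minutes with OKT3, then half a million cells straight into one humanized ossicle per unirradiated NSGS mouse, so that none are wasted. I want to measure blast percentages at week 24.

Use the tail vein, with OKT3 at 1 µg per million cells. In unirradiated NSGS mice, that pretreatment controls T cells intravenously, whereas ossicle or bone injection lets them expand with around half of poor engrafters. You could lose your animals to graft-versus-host disease before any leukemia grows, and circulating cells reach the ossicles anyway.

Experience varies between labs, so check blood CD3 every 2–4 weeks and ossicle engraftment at harvest in your mice. With so little material and no other T-cell control, give it intravenously.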